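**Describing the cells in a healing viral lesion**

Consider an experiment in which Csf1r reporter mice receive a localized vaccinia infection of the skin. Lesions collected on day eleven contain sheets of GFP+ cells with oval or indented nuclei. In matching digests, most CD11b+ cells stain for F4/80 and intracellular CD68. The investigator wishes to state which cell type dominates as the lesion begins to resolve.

The panel lacks Ly6G, an omission that matters especially in the second week. Although neutrophils classically precede monocytes, infected skin can acquire a late Ly6G+ population that outnumbers them. These cells are probably not monocyte-derived, yet they can show the reporter, F4/80, CD68 and mononuclear morphology together. Four agreeing observations may consequently misidentify the largest population.

The remedy is to stain for Ly6C and Ly6G, using clone 1A8 because Gr-1 antibody detects both. Gate CD11b+ singlets negative for CD19, CD90 and NK1.1. Split Ly6C+ cells by Ly6G, and only then evaluate the macrophage markers against fluorescence-minus-one controls. The Ly6G− percentage of the CD11b+ gate sets an upper limit on conventional monocytes/macrophages. Include earlier lesions to reveal any switch, and ideally examine separate CX3CR1 reporter mice, in which negative cells are unlikely to be monocytic.

Call the infiltrate predominantly monocytes/macrophages only if most cells are both marker-positive and Ly6G−. Describe atypical Ly6G+ cells by phenotype. Their full profile is established in just one model, and where staining shows them to be rare, the concern lapses.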